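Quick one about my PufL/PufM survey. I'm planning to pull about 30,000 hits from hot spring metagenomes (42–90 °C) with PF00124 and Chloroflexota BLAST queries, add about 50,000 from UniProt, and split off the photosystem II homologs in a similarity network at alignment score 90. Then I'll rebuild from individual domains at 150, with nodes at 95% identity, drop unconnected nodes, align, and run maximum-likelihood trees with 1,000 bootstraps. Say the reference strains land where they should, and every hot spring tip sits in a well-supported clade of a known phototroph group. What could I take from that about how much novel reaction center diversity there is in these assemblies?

It helps to convert your thresholds into sequence identity. An alignment score of 150 corresponds to a pairwise E-value near 10^-150, or roughly 515 bits for proteins this size. A PufL or PufM domain has about 280 to 320 residues, and a perfect match earns about two bits per residue, so the score tops out around 560 to 650 bits. An edge therefore needs something like 80 to 90% identity over nearly the whole domain.

Meanwhile, sequences above 95% identity collapse into one node. To survive, a node needs a neighbour in the narrow window between those limits. A novel lineage at 60% identity to anything known would be discarded even if you had assembled it fifty times with little variation. It would survive only if it had suitably spaced variants of its own. Many unconnected nodes will be fragments, but rare or uniform novel lineages will go out with them, and neither reference placement nor bootstraps can reveal sequences that never entered the tree.

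The earlier split could also lose candidates. A score of 90 needs roughly 315 bits, or 50 to 60% identity, so a deep branch could separate from the recognised Puf clusters and be set aside with photosystem II. Your initial profile search reaches much further than either cutoff, so such sequences would probably still be among your original hits.

You could conclude only that the retained, closely connected sequences belong to known groups. You could get that same tree whether the assemblies held little novelty or a good deal. To find out, recover the dropped nodes and unassigned clusters, filter by domain coverage, and inspect the five transmembrane helices and cofactor-binding residues. Then place them on a tree that includes D1/D2, check the neighbouring genes of deep branches, and report how many near-complete sequences fall outside known clades.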